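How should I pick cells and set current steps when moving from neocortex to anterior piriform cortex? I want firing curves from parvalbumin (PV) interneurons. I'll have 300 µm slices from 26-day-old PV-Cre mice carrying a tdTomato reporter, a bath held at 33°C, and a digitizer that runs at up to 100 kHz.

Best answer: The common worry is undersampling such narrow spikes, but your digitizer has speed to spare.

The more interesting question is whether a label still identifies the same cells after a move between regions. It misleads if the transgene picks out another population in the new location. That happens with G42, which marks fast-spiking cells in neocortex but sparse, adapting, high-resistance cells in piriform.

You have PV-Cre, though, and its identity is established in piriform itself. About 95% of its labeled cells there stain for PV, and their physiology is fast-spiking.

So patch healthy red cells and use an ordinary fast-spiking protocol. Expect about 75 MΩ, a rheobase around 450 pA and maximum rates near 190 Hz. Sample at 50 kHz, and increase the current in 50 pA steps until the firing rate levels off.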